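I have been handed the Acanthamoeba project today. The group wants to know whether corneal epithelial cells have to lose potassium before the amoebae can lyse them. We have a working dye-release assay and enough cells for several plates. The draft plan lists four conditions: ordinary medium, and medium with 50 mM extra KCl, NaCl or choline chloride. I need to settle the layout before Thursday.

What would I conclude if all three salts protected? I would be tempted to call it nonspecific, but sodium and choline salts can themselves block much amoebic killing at 50 mM. Near full protection, salts of quite different potency look alike. I therefore need to know how much of each it takes.

I'll run twofold dilutions from 50 down to about 1.5 mM added, plus no addition, and note the basal potassium. Potassium sulfate goes in at half the molarity, to supply equal potassium without chloride. Salts go on just before the amoebae, and I'll read early. Every dose needs an amoeba-free twin, so I can subtract leakage and discard harmful doses.

With unsupplemented killing set to 100%, I'll fit each curve for its half-inhibitory concentration (IC50), slope and plateau, using added cation as the dose. I'll call the protection selective if both control-to-KCl IC50 ratios have confidence intervals above one and the two potassium salts agree.

The evidence comes from another amoeba, so my controls may prove inert, or I may need more potassium. The curves will tell me. Since salt reaches both organisms, claiming a corneal mechanism will also take host channel silencing and evidence that potassium leaves before lysis.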